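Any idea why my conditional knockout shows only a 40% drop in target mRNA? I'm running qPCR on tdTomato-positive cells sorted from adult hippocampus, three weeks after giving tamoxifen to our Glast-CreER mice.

Most likely, many of your tdTomato-positive cells haven't lost both copies. Rosa26 reporters recombine much more readily than most floxed alleles, so red doesn't guarantee knockout. I'd consider these causes in order:

1. Recombination is incomplete. Try five daily tamoxifen doses of 75 to 100 mg/kg if you gave less, or use flox/null animals so that one event suffices. An oil-only control will reveal reporter leak.
2. Your assay detects the deleted transcript. Message lacking the floxed exon can escape nonsense-mediated decay, so put at least one primer inside that exon and include a no-RT control.
3. The sort carries other cells or debris. Red astrocyte fragments stick to unlabelled cells, so tighten the singlet gate, add viability and nuclear dyes, and check Snap25, Mbp and Cx3cr1.

The quickest test is to rerun your existing cDNA with primers in the floxed exon. If the signal nearly disappears, the deletion is fine, though you should check for a truncated protein. Otherwise, run genomic qPCR for that exon on sorted cells, against an unaffected locus and Cre-negative DNA. About 60% remaining in a clean sort confirms incomplete recombination.

If deletion stays mosaic, identify knockout cells individually in sections with an antibody or an exon-specific BaseScope probe.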